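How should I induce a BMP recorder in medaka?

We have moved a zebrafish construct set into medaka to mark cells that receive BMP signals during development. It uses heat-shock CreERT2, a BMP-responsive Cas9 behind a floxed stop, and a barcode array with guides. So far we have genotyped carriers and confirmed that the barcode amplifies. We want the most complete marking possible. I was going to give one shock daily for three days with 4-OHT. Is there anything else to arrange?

Book a thermocycler, because you will probably need many closely spaced pulses. Each shock seems to provide CreERT2 just long enough to recombine a few cells. In zebrafish, expect a few scattered shocks to leave most barcodes untouched, whereas dense pulsing can edit a large majority with little effect on survival.

The zebrafish recipe begins with 35 minutes at 37°C at 8 hours post-fertilization, followed by a night in 10 µM 4-OHT at 28.5°C. At 24 hours, embryos go singly into PCR tubes holding 100 µl of the same drug solution. They receive 16 rounds of 37°C for 25 minutes and 28.5°C for 45 minutes, with lid heating off and fresh drug after round four. At about 48 hours, they spend four hours in dishes of drug before washing.

Support for this is narrow even in zebrafish, so pilot it. Medaka develop more slowly, and you may need different stages and temperatures. Sequence pulsed, once-shocked and pulsed drug-free siblings, and follow their survival. Keep the small PCR products, since pulsing favors deletions across several targets.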